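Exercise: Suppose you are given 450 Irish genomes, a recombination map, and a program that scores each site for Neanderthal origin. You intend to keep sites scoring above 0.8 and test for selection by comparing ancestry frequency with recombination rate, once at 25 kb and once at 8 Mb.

**1. Which result is more secure?**

The 8 Mb result is. In Europeans, programs produce similar Neanderthal maps above several megabases, but barely similar ones at tens to hundreds of kilobases.

**2. Would a negative 25 kb correlation establish selection?**

No. Some of these maps give that sign, with detection bias the leading suspect.

**3. What should you do?**

Add another program and other thresholds. Split the tracks into scales with wavelets, then correlate maps with each other and with recombination at each. If 25 kb fails, start by trying conclusions based only on scales that pass.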